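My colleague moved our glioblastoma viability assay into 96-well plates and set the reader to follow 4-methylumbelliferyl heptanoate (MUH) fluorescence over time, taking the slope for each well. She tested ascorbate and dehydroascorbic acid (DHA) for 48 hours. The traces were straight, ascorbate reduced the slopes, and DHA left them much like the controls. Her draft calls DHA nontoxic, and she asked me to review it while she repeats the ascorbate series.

Get a second readout on the DHA wells before keeping the word "nontoxic." A slope still measures total esterase activity, just as an endpoint does. That activity can stay level after DHA even when cell protein is down by as much as half. Straight traces cannot exclude this, and another ascorbate series would test the compound that MUH already handles well.

She should rerun the DHA doses and, immediately after the last read, wash twice with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C. After water rinses and drying, she should stain with 0.4% sulforhodamine B in 1% acetic acid, rinse in 1% acetic acid, dry, and dissolve in 10 mM Tris base. The readout is absorbance at 520 nm minus 620 nm. Both assays belong in the figure as blank-corrected percentages of control, beside counts from parallel wells.

Falling protein and counts would overrule the slopes. The gap is not established in this format, so she must measure it. Meanwhile, the draft should say that MUH detected no change but may miss DHA's effect.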